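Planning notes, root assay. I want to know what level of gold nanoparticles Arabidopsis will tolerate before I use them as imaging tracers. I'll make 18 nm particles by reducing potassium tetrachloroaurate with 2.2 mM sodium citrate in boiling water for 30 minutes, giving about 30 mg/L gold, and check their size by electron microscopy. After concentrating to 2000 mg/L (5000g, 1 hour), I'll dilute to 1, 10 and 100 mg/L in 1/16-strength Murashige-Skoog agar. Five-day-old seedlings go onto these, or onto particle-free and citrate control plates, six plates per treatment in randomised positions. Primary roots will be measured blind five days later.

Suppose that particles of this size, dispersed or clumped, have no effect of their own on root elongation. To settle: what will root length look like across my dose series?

Citrate reduces gold(III) to metal and then coats the particles that form. My 30 mg/L of gold is about 0.15 mM, so citrate is in roughly fifteenfold molar excess, and 30 minutes of boiling should take the reduction essentially to completion. Centrifugation then concentrates the particles, while anything dissolved stays at its original concentration in the liquid around the pellet.

Dissolved gold does inhibit roots, so could enough be left over to mimic particle toxicity? Going from the 2000 mg/L stock to my top dose dilutes that liquid twentyfold. If 1% of the gold escaped reduction, the plates would contain roughly 0.08 µM. Even an implausibly poor reaction leaving 10% would give only about 0.8 µM, and I would expect it to take several micromolar or more to shorten roots appreciably. The lower doses receive ten and a hundred times less again, and metallic gold will not dissolve meaningfully in this agar over five days. Carryover is too small to shape the result. Citrate itself reaches at most about 0.1 mM and has its own control.

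I therefore expect a flat dose response. Primary roots at 1, 10 and 100 mg/L should be about as long as those on the particle-free and citrate plates, with ordinary scatter between plates. Judged by root elongation over five days, the seedlings will tolerate the whole range, and any upper limit lies above 100 mg/L.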